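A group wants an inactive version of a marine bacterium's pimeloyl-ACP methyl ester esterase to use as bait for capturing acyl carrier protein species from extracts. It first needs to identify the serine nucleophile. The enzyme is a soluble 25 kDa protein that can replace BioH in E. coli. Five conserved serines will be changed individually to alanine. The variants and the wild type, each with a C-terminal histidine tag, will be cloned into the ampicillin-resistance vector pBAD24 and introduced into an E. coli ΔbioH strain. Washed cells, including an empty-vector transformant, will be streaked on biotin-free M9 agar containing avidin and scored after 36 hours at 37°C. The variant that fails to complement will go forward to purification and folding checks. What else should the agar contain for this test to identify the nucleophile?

My first impulse is to add arabinose, since pBAD24 is arabinose-inducible. But I need growth to distinguish an active enzyme from a crippled one, so I should consider how much activity the cells require.

E. coli needs very little biotin, on the order of hundreds to thousands of molecules per cell. Growth therefore saturates at low esterase activity, and uninduced expression from a multicopy plasmid may well supply enough.

Induction could then make the test worse. Removing the nucleophile usually reduces activity by orders of magnitude, but the remaining active site can sometimes support slow hydrolysis by water. A large excess of that variant might complement within 36 hours. Overproduction could also slow the active clones, through protein burden or premature cleavage of the methyl ester from shorter pathway intermediates. Either effect would blur the comparison.

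Could expression be too low without inducer? That is possible for a marine enzyme at 37°C, and a partly impaired variant might then look dead. Still, this protein is soluble and already known to replace BioH, the wild-type streak will reveal insufficient expression, and the planned folding checks address structural damage. Glucose would repress the promoter further, so glycerol seems the safer carbon source.

Biotin carryover worries me little, because washing and avidin deal with it and the empty vector tests for it. I also see no reason to add pimelate, since the cells make the enzyme's substrate themselves.

I would therefore use about 0.4% glycerol and 100 µg/mL ampicillin, with the usual magnesium, calcium and any nutrients the host requires, such as thiamine, and no arabinose. I expect the wild type and probably four variants to grow, while the empty vector and the nucleophile variant fail. I am fairly confident, though basal expression being sufficient is an inference. Only if the wild type fails, or several variants do, would I repeat with a low arabinose series and use the lowest level that separates them.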